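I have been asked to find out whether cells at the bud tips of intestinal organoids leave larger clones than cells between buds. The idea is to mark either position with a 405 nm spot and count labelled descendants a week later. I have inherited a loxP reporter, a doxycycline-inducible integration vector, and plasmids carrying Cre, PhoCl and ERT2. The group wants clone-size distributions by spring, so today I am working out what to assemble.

The natural first move is to hang PhoCl and ERT2 on each end of Cre for the tightest cage. But I could then get convincing red spots and no clones. Needing two cuts may explain that failure, although a shortened Cre N-terminus could also contribute, and the evidence does not settle it.

I can avoid both risks by starting the fusion with complete Cre, followed by one PhoCl and two ERT2 domains joined by about seven flexible residues. Both anchors then leave together.

My next worry is leak, because a clone that starts in the dark could come from anywhere and would blur the positional comparison. I will titrate doxycycline from around 50 nM, give it for only 24 hours, and illuminate soon after washout, since the protein lasts about a day.

Before tracing anything, I need reporter fractions at five to six days with neither treatment, each alone, and both. After subtracting the untreated fraction from each, I will divide the doubly treated value by the doxycycline-only value and pick the best ratio that still gives enough clones.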